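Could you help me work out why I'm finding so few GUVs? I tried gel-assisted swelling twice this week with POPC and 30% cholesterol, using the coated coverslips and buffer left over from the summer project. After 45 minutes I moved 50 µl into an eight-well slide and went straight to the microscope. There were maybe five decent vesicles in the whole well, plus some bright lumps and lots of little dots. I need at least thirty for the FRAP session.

Most likely you looked before they had settled. GUVs sink slowly, and hardly at all with the same solution inside and out. Swell in fresh buffer containing 200 mM sucrose, transfer into about three volumes of osmotically matched glucose buffer, and wait 20 to 30 minutes before searching just above the glass. Coat the well first with 1 mg/ml BSA for 20 minutes and rinse, since vesicles burst on bare glass.

They may also still be on the gel. Swell for an hour, pipette gently up and down just above the surface, and collect all the liquid with a cut tip. Tapping works in low salt, but on PVA in saline it can release clusters, so check whether your lumps are bunches of touching rings.

The other suspect is poor growth. Lumps and dots can come from a thick or uneven lipid film, and the old coatings or buffer may have deteriorated. Coat fresh coverslips, warm the lipid stocks to room temperature so the cholesterol is fully dissolved, spread 5 to 10 µl at 1 mg/ml, and dry under vacuum for two hours.

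To tell these apart, run an old and a fresh coverslip together and inspect both before harvesting. A carpet of vesicles means the trouble is collection or settling, while growth only on the fresh one points to the coating. If both are bare, remake the lipid mix and swell at 40°C.

For the FRAP session, pool two or three coverslips so you have vesicles to spare.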